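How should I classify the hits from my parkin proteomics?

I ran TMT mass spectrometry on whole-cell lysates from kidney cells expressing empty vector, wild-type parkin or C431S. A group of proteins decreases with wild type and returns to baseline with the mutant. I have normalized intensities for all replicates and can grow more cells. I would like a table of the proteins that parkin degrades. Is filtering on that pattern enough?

That pattern arises whenever parkin lowers a protein through something the mutation disrupts. Parkin both ubiquitinates proteins and represses genes, and C431S can impair both activities. Since TMT measures abundance, your filter could admit proteins whose entire decrease is transcriptional. Another substitution at that residue may have the same problem.

Separate the activities by location instead.

1. Add a nuclear export signal (NES) to the N-terminus of intact parkin. Grow these cells alongside empty vector (EV) and wild type (WT).

2. Check localization by imaging and fractionation, calculating nuclear/(nuclear + cytoplasmic) signal. It should drop, although some nuclear parkin will remain.

3. Quantify parkin itself. The fusion may be much scarcer than WT, so titrate WT to match. A target that still falls helps establish that the fusion is active.

4. Repeat the proteomics. For each protein clearly lowered by WT, calculate R = (EV − NES)/(EV − WT) from normalized, unlogged intensities. Near zero, the decrease needs nuclear parkin, which supports repression. Near or above one, a cytoplasmic mechanism suffices. Intermediate values suggest mixed control or incomplete export. R is not the fraction caused by degradation, because extra cytoplasmic parkin may strengthen that route.

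5. Measure RNA from the same cultures. Transcripts repressed by WT should recover with the fusion. Where the transcript recovers but the protein stays low, enter probable dual control in your table.

6. Test degradation candidates by co-immunoprecipitation, followed by ubiquitination or half-life measurements. Test repression candidates by promoter occupancy and reporters with and without the binding site.

Take particular care with nuclear proteins, since export would also stop their degradation in that compartment. The tag may alter ligase activity as well. Evidence for this separation is narrow, so use the last two steps to validate it in your cells.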